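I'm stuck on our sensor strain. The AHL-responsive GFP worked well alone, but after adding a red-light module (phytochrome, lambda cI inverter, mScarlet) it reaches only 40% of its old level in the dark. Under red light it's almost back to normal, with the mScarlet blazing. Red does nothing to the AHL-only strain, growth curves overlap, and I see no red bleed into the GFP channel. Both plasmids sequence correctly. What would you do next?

I'd suspect cI, which is high in the dark and falls under red, and can lower expression even from circuits with no designed cI target. Test the red module without its inverter. If GFP recovers in both dark and red, the inverter is implicated.

Also search the GFP and LuxR promoters for lambda operators, since some lux promoters are deliberate lux/cI hybrids that would sequence as correct. If you find a site, swap in an operator-free promoter.

Finding none doesn't clear cI, which might bind off target or act indirectly, for example by draining expression capacity. To distinguish these, compare dark AHL responses with normal cI and a DNA-binding-defective version. Rescue points to binding, while no rescue suggests an indirect effect, which a weaker cI ribosome binding site may ease.

If neither fix works, stay inverter-free if red-off switching is acceptable, or rebuild the inverter with PhlF and its matching promoter.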